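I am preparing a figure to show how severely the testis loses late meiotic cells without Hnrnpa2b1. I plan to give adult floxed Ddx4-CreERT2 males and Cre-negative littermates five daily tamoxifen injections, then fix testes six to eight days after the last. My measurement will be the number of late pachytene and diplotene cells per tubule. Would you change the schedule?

Your schedule fits your question. Waiting this long causes trouble when someone needs deficient spermatocytes to stain, sort or profile, because those cells die by apoptosis. Such work belongs on day 2. You are measuring the loss itself, and day 2 would understate it badly: late pachytene numbers are nearly normal then, whereas almost none remain by day 6. Identify the cells with SYCP3 and H1t, match tubule stages using peanut agglutinin, and compare counts per tubule with each mouse as a replicate. Go ahead and collect on days 6 to 8.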